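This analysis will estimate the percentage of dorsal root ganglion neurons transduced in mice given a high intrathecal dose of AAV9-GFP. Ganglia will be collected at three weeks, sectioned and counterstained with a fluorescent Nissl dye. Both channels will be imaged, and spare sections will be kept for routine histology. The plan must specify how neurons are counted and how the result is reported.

Neurons will be outlined on the Nissl channel, and the resulting percentage will be treated as a possible underestimate. In mouse sensory ganglia after this treatment, some intensely GFP-positive neurons have no Nissl staining. Each one left without an outline is dropped from both numerator and denominator, which lowers the percentage, and inspection confined to the outlines cannot detect it. Some dorsal root ganglion neurons are also replaced by nodules of satellite glial cells, which calls for a separate assessment.

1. Acquire images in which GFP does not saturate and hide nuclei.
2. Outline neurons on Nissl. Record their number, N, and the number containing GFP, G. The standard percentage is 100 × G/N.
3. In the highest-expressing ganglia, search outside the outlines for GFP-positive, Nissl-negative neurons with visible nuclei. Record their number, M, and calculate 100 × (G + M)/(N + M).
4. Compare the two percentages. The size of the undercount is not established and may be small, especially if the standard value already exceeds 90%. If the gap is too small to change the study's conclusion, retain Nissl-only counting.
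5. If the gap matters, try the same search on all samples and report both percentages. This correction is unvalidated and could overshoot, since it recovers only GFP-positive cells.
6. Whatever the counts show, have hematoxylin and eosin sections scored blind for mononuclear infiltrates and for nodules that replace neurons. Neurons that are gone cannot be recovered in any channel, so agreement between the two percentages does not make this step unnecessary.

The result will be released once the search and the histology are both complete. If lesions are present, transduction will be stated as a percentage of surviving neurons, with the lesion scores alongside it.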